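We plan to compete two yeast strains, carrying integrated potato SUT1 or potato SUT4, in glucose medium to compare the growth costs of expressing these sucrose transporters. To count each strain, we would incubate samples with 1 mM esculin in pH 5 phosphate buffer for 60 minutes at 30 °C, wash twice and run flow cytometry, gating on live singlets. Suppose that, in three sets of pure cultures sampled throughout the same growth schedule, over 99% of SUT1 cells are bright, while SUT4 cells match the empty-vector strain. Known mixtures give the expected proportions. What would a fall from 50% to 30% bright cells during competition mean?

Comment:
We are using transport activity as a strain label, so we need to know whether a dark cell is reliably a SUT4 cell. For the bright fraction to fall from 50% to 30% with no change in strain proportions, two fifths of our SUT1 cells would have to stop staining. Glucose exhaustion or growth phase could affect proton-driven uptake, but our pure cultures stay over 99% bright throughout the same schedule. An error below one percentage point cannot account for twenty.

We might also worry about losing or silencing SUT1, particularly if it is costly. However, the gene is integrated, and dark variants would have had about as many generations to take over in the three sets of pure cultures. They did not. Sharing a flask gives them little extra opportunity, since both strains are living on glucose and neither transporter is needed for that.

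Could mixing distort the staining itself? At ten million cells per millilitre, yeast occupy roughly 0.05% of the volume, so even hundredfold accumulation would remove only about 5% of our esculin. Dye leaking after the washes would be heavily diluted, and SUT4 cells take up no more than the empty-vector strain anyway. The known mixtures confirm that neither effect matters. That lack of SUT4 staining is exactly what makes the label useful, although it tells us nothing about how much SUT4 protein is made or where it goes.

We would therefore read the fall, with good confidence, as the SUT1 strain being outcompeted by the SUT4 strain. Their ratio has gone from one to about 0.43, a natural log change of minus 0.85, which would mean a disadvantage of about 4% per generation if the competition lasted twenty generations. This indicates that the SUT1 construct imposes the greater net growth cost in this medium, without implying that SUT4 is free of cost. We can run the competition as planned and count the strains with esculin.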